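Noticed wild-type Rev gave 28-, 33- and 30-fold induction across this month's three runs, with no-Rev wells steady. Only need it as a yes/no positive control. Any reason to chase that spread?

No, that is very good reproducibility. Your runs average about 30-fold with a coefficient of variation of roughly 8%, comfortably within normal variation for separate transient transfections. With the no-Rev wells steady too, the control is giving you a clear yes every time.

Set a generous pass mark now, such as at least 15-fold with no-Rev wells in their usual range, and carry on with the same protocol. Keep logging the raw values alongside the ratio, since small changes in background can move fold induction noticeably. I would only investigate if a run missed that mark or induction fell steadily over several runs, starting with a fresh plasmid aliquot and lower-passage cells.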